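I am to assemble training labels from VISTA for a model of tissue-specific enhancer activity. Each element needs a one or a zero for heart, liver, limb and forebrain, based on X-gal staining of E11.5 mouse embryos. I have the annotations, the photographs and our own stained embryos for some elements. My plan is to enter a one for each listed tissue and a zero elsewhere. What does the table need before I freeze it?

The liver zeros need work. Some enhancers annotated as heart-specific are also active in liver, so copying the annotations could teach the model false negatives. That rests on expert inspection and unquantified images of single embryos, so I can't assume an error rate.

My main job is to hide the annotations and rescore the heart elements specifically for liver. I'll begin with those accessible in human fetal liver, like the known cases. That is an unproven screen, and closed chromatin won't earn an element a zero. Nor will heart staining alone make me flip a label.

Next I'll take a few of our embryos that still look negative and cut 5 µm paraffin sections, beside a known liver-positive embryo and a stained nontransgenic one. I'll omit xylene in case it dissolves the stain, and image in bright field and with H&E. The positive liver must stay blue and the nontransgenic liver must have no stain.

If sections agree with my rescoring, I'll train on the rescored labels. If reporter stain appears only in sections, I'll leave comparable liver labels missing until those embryos can be sectioned.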